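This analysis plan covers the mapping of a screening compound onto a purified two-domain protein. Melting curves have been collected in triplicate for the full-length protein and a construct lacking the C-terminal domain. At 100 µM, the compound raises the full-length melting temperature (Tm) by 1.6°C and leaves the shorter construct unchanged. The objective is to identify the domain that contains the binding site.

The shift is under 2°C despite a high compound concentration. Detergents can give the same domain-dependent pattern, probably through exposed hydrophobic surfaces, so truncation alone will not decide the assignment.

We will melt both constructs at 7.5 µM, in matched buffer and DMSO, with vehicle, compound, a known ligand, and 100 µM of the detergent CHAPS. We will subtract the vehicle Tm from each and estimate uncertainty from replicates. Detergents can raise or lower Tm, and findings vary between laboratories, so we will measure the direction and size of our own background.

Saturation will be tested by surface plasmon resonance, using twofold dilutions from 200 µM if soluble, with the known ligand as a positive control. Responses at concentration C will be fitted to R = Rmax × C/(Kd + C). Calorimetry will check stoichiometry.

We will assign a domain only if binding saturates with plausible stoichiometry and the constructs agree. A detergent-like shift without saturation will be reported as a domain-dependent interaction with no evidence of a specific site over the tested range.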